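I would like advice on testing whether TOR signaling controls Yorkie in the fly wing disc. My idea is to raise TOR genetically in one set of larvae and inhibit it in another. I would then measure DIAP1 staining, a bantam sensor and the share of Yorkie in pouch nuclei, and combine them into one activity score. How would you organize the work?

Drop the combined score and build the experiment around transcriptional reporters. Abnormally high TOR lowers DIAP1 strongly and reduces bantam activity, yet Yorkie reporters show no detectable change, probably because TOR bypasses Yorkie. Low TOR in the pouch makes Yorkie more nuclear and less phosphorylated while its targets fall. Your score could therefore mislead in both arms.

Cross fj-lacZ and the diap1 enhancer reporter 2B2C-lacZ separately into each arm, and include a driver-only control and Yorkie RNAi. Keep one driver and temperature throughout, and image DIAP1 or bantam together with a reporter. Avoid depending on ex-lacZ alone, since it can miss Gal4-driven TOR inhibition at 25°C that it detects when inhibition is stronger at 29°C.

Examine the RNAi discs first and set aside any reporter that fails to drop. Among the rest, a fall with your TOR manipulation points to reduced Yorkie output, whereas a steady signal gives you no reason to implicate Yorkie. Let those validated reporters decide each arm, and present the other measurements only beside them.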